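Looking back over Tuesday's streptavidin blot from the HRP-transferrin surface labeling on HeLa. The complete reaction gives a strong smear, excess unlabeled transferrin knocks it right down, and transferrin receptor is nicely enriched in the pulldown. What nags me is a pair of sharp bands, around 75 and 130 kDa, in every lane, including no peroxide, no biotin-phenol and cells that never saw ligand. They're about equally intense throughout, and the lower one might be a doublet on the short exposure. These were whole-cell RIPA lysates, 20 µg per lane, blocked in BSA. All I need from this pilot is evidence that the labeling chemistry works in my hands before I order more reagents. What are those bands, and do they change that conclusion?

Those are almost certainly endogenous biotin-containing carboxylases, and they don't change your conclusion. The 130 kDa band is pyruvate carboxylase, and the 75 kDa doublet is the alpha subunits of propionyl-CoA and methylcrotonyl-CoA carboxylase. They carry covalently attached biotin, so streptavidin detects them in whole-cell lysates regardless of labeling.

A strong smear, competition by unlabeled transferrin and receptor enrichment show that the chemistry works in your hands, so go ahead and order. The even bands also make a handy loading control. If you move on to mass spectrometry, expect these proteins in every pulldown, and keep the competition control so they drop out of the comparison.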